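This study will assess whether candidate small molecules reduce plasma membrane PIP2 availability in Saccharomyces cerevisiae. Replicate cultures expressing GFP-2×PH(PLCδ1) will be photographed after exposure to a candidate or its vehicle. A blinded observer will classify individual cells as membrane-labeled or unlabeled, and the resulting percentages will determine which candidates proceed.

No candidate will be rejected until it has been tested under partial PIP2 depletion. Neomycin reduces labeling under that condition in YPH499 without visibly displacing the probe in normal cells. Its extension to other compounds is not established, but screening normal cells alone risks false negatives.

Strains carrying galactose-inducible myristoylated p110α or its kinase-dead equivalent will be grown in raffinose. Each will receive 2% galactose for five hours with vehicle, candidate or 5 mg/mL neomycin. The effect will be the vehicle percentage minus the treated percentage in the same strain. It will be computed for all cells and for propidium iodide-negative cells, and an effect lost on excluding dead cells will be treated as probable lysis.

The following rules will apply:

- If neither candidate nor neomycin acts, induction and lysis will be investigated.
- If neomycin alone acts, "no detectable displacement" will require confirmation that the candidate permits p110α induction.
- If live kinase-dead cells respond, the candidate will proceed without sensitization.
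- If only live depleted cells respond, the finding will be termed consistent with reduced PIP2 availability. Because imaging cannot separate binding from membrane disturbance, the candidate will proceed to binding and lipid assays.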